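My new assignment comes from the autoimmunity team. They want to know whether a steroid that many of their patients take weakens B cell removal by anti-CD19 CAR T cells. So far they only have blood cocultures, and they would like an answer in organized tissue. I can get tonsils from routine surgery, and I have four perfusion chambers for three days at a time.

Four chambers cover CAR and untransduced cells, each with steroid or vehicle. My readout is disappearing B cells, so above all I must limit other ways for them to disappear. Ordinary collagen sponge mounting would let lymphocytes rinse away and leave the rest less healthy. Agarose embedding helps with both.

On day zero, I'll save fresh pieces for baseline counts and staining, then cut four 3 mm cubes for each chamber. Each set gets 300 µL of 0.5% agarose at 40 °C and no sponge. Once it has gelled, I'll place it between the adaptors in 10 mL of medium. Flow will reverse every 3 mL, running at 1 mL/min with a five-second stop.

On day one, I'll add steroid or vehicle and the CFSE-labeled T cells to the medium. It is tempting to peel off the agarose, given its pore size, but CAR T cells still get into the tissue by some route. They will be scarce, yet sufficient for measurable depletion. For one effector per target, I multiply tissue cell number by B cell fraction. Tonsil is often rich in B cells, and ten million cells at 50% would call for five million.

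On day three, two cubes go to cytometry with Annexin V, DAPI and subset markers. The other two go to sectioning, which distinguishes real entry from surface sticking. I'll compare each CAR chamber's live B cells with its untransduced partner, keeping infiltration as a separate result because more entry need not mean more killing. I'll also express viability and subsets relative to fresh tonsil, and record retention as tissue count/(tissue count + medium count).

Tonsil survives less well than node, and the evidence for this setup is slim, so a drug-free pilot of both mounts comes first. I won't present the outcome as a prediction for patients.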